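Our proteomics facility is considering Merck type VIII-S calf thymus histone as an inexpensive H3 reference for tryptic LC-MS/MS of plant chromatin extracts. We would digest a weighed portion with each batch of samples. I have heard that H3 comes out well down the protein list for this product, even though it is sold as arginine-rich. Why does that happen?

You heard correctly. Tryptic LC-MS/MS of VIII-S returns mostly H4 and H2 variants, with H3 a minor component.

The presence of several histones is easy to explain. "Arginine-rich" refers to amino acid content, a description that also fits H4, and core histones purify together. Neither fact tells you why H3 lands so low. The powder could simply contain little of it, or digestion could chop H3 into pieces too short to be counted fairly. On both accounts, the weighed mass overstates the H3 in your reference.

To get an estimate that bypasses trypsin, load your lot on 15% SDS-PAGE with known quantities of purified core histones. Add a quantitative H3 immunoblot if the bands crowd together, and use your LC-MS/MS to confirm what else is there. With a measured mass fraction, µM H3 equals that fraction times total mg/L, divided by 15.3. Repeat the gel whenever the lot or supplier changes.

For your facility, keep VIII-S as a mixed core histone digestion control, and buy recombinant or verified pure H3 for the reference.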